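A plant breeder would naturally assume that each stained spot in a pollen viability image is a living grain. I've just learned that some are only blobs, probably cytoplasm squeezed out during staining, and that they flatter the varieties that carry them. What I take from this is that a tally includes whatever resembles its target, unless something tells the two apart.

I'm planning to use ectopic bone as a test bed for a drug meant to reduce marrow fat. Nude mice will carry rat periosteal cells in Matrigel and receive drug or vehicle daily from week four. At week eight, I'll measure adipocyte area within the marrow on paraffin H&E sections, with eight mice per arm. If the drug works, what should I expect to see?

I might see no change. My spots are round holes, and my equivalent of the blob is a vacuole that never held fat, probably unresorbed Matrigel. Such spaces can still be present at eight weeks and may account for all the apparent fat. They would raise the readings in both arms, dilute any proportional fall, and perhaps make me discard a useful drug. I can't predict how much true fat my grafts will have.

So I'll first find out whether untreated grafts contain adipocytes at all. I'll freeze some tissue for Oil Red O, stain for perilipin, and process known fat identically. Only perilipin-rimmed vacuoles backed by lipid staining will count, and if there are none, this model can't show fat loss. I'll also check that the surrounding cells are marrow-like and not inflammatory, by looking for blood precursors, megakaryocytes and sinusoids.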